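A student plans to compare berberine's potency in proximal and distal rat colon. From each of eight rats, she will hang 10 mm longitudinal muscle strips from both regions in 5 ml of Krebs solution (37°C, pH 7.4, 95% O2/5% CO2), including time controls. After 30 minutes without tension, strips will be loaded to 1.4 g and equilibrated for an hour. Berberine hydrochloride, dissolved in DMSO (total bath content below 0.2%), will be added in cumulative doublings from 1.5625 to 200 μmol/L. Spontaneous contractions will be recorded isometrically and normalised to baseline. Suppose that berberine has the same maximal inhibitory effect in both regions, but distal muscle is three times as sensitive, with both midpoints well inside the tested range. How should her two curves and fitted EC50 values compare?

I count eight concentrations spanning 128-fold, so a threefold shift is about 1.6 doubling steps and should be readily resolved.

Could DMSO distort it? Below 0.2% means less than 10 µL in the bath, with much less likely at the midpoints. Appreciable smooth muscle effects generally need something nearer 1%, and the solvent would have to affect the regions very differently to erase this shift. I don't expect that, and her time controls cover ordinary rundown.

I also wonder about solubility. Reaching 200 μmol/L takes 1 μmol of berberine, requiring a fully dissolved stock above 100 mmol/L, and the chloride in Krebs lowers its solubility. Any precipitation in the bath would mainly affect the last addition, though, when responses should already be flattening, so it should barely move the ratio.

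I expect both curves to fall from about 100% of baseline towards the same plateau, with the distal curve about 0.48 log units to the left, and parallel if the Hill slopes match. The distal EC50 should be about one third of the proximal value, for example 10 versus 30 μmol/L. Distal strips will be more inhibited at intermediate concentrations, and the curves will converge at the highest.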